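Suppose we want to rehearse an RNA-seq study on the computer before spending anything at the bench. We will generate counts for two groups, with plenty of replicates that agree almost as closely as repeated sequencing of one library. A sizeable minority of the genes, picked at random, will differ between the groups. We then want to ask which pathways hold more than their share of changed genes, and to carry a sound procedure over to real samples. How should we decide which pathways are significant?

Most of you would count the replicates, find that there are plenty, and run gene set enrichment analysis, or GSEA, with sample permutation and the default signal-to-noise score. In simulated counts with dispersions of 0.01 or less, that calls many sets significant even though the changed genes were scattered at random. Ample replication does not protect you. Low dispersion is the cause, and the false calls fade as it rises, until they are rare or absent at 0.3.

So begin by estimating dispersion, the variation among replicates beyond counting noise. In edgeR, normalize the counts, run estimateDisp with your design, and take the median across genes. Technical replicates usually fall below 0.005, cell-line cultures around 0.02 to 0.13, and unrelated individuals around 0.15 to 0.3.

At 0.01 or less, rank the genes from most increased to most decreased and run preranked GSEA with the unweighted, or "classic", statistic. It uses only ranks and permutes genes, and it avoids these false calls in simulated counts. Gene permutation will probably make its own mistakes when a set's genes are correlated, so confirm the important sets with a test that allows for correlation, such as camera. We don't yet know how well the preranked route detects true enrichment here, or whether it does better overall on real samples.

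Near 0.3, keep sample permutation, provided you have enough replicates to shuffle.

In between, where most cultures sit, let your data decide, because the false enrichment has not been demonstrated in real experiments. Draw about 100 random gene sets matched in size to your real ones, run your usual sample-permuting analysis, and repeat with a few fresh draws. If almost none reach a false discovery rate below 0.05, carry on. If many do, switch.

Our rehearsal mimics technical replicates, so we will use unweighted preranked GSEA, followed by camera.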